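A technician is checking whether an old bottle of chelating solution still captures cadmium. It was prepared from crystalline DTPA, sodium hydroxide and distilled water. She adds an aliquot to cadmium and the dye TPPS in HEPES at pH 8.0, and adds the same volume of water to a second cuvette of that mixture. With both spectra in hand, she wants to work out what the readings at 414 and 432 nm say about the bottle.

Nothing in the bottle or the reagent is a protein, so the dye has two relevant states, free and cadmium-bound.

Let T be the total dye concentration and f the free concentration. For path length l and absorptivities εF and εC of the free and complexed forms, absorbances add:

A = l[εF f + εC(T − f)].

Both cuvettes share T, so subtracting the water blank gives:

ΔA = l(εF − εC)Δf.

Free dye absorbs more strongly at 414 nm, and the complex absorbs more strongly at 432 nm. Taking cadmium from the dye therefore makes ΔA positive at 414 nm and negative at 432 nm.

A protein could introduce a third state by holding metal-free dye and shifting it to longer wavelengths. Release might then yield no 414 nm peak, which is why protein samples call for 0.1% SDS. Here that third term is zero, and detergent is unnecessary.

She should simply subtract her spectra. The paired rise and fall shows that the solution still captures cadmium. It does not establish the DTPA concentration, partly because surplus cadmium can be captured without freeing dye.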